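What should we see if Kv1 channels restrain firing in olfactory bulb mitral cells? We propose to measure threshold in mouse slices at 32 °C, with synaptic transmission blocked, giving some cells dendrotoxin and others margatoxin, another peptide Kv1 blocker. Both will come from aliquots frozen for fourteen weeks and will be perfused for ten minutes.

Both treatments depend on molecules surviving a lengthy wait, and degradation or rearrangement can continue after a tube is closed. Viral RNA on a nasal swab, for instance, can be lost on the way to testing, whereas collection into a protease preserves it for days, probably by destroying RNA-degrading enzymes.

Your freezer time is the counterpart of that journey, though the chemistry needn't be shared. Blocking channels that hold threshold up should lower it, but faded blockers could leave it unchanged, leading you to dismiss channels that matter.

Dendrotoxin may weaken within weeks despite recommended storage, on limited evidence and for no known reason. For margatoxin this is only a suspicion. Past about four weeks, a dendrotoxin null needs fresh toxin or a positive control: through your tubing, it should increase spontaneous inhibitory currents in Purkinje cells. Check margatoxin separately against a known Kv1.3 current. Your shifts could be as small as the 1.5 to 4 mV seen in cerebellar nuclear neurons, so use steady current to match interspike voltage before comparing thresholds.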